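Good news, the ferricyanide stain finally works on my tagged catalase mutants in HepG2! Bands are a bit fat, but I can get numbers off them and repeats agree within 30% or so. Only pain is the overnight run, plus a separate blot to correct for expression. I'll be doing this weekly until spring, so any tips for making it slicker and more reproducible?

I'd start by loading less, since fat bands usually mean the stain is saturating, which also adds scatter.

1. Run a twofold dilution series once, from about 20 µg down to 1 µg, and work in the middle of the linear range.
2. Freeze single-use aliquots of one tagged wild-type lysate, enough to last until spring. Three dilutions on every gel give you a standard curve that corrects for weekly variation.
3. Standardise the stain. Dilute the peroxide fresh, mix the ferricyanide and ferric chloride only at use, and time the soak, rinse and photograph identically.
4. Try a 6 to 7.5% minigel or native precast gradient at 150 V for about three hours in the cold. Compare it once with your overnight run to check that tagged and endogenous bands still separate.
5. If your tag is fluorescent, scan the gel before staining and divide activity by fluorescence in the same band. Once that agrees with a western, drop the blot. Otherwise, freeze aliquots in SDS buffer and blot several weeks together.

If you need to resolve differences much below 30%, follow the loss of 10 mM peroxide at 240 nm instead. It takes minutes per sample, but HepG2 has plenty of its own catalase, so it only helps when your constructs raise activity well above mock.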